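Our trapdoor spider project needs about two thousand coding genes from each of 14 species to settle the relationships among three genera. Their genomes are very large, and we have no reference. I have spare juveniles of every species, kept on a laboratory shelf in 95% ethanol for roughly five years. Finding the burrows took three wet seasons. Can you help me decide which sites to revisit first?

Recollecting is the usual route, but it spends seasons replacing spiders that may still contain usable RNA. Yours could yield thousands of shared genes and roughly 90% BUSCO recovery. Keeping vouchers, blot a few whole juveniles, including the longest stored, and grind each over liquid nitrogen. Extract each with 900 µl of TRIzol and 8 µl of glycogen, scaling for size. Amplify cDNA from the best extracts, sequence, assemble, and check complete and fragmented BUSCOs. Success per specimen is uncertain, so try spares, and revisit sites only for species that repeatedly fail.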